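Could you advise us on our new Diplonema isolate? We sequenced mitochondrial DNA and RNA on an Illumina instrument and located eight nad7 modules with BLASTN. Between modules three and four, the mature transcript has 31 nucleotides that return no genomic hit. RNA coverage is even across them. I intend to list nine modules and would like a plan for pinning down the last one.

Hold the count at eight for now. Clustered A-to-I and C-to-U editing can make BLASTN drop a module's end, mimicking an extra piece with perfectly even coverage.

1. Extract 45 genomic bases following match three and 45 preceding match four, oriented like the transcript.
2. Extend both matches into the gap without indels, accepting only identities, genomic A opposite cDNA G, and genomic C opposite cDNA T.
3. If they fill it, lengthen those modules and record the edits.
4. If they fail, search contigs and raw DNA reads, allowing the same substitutions.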